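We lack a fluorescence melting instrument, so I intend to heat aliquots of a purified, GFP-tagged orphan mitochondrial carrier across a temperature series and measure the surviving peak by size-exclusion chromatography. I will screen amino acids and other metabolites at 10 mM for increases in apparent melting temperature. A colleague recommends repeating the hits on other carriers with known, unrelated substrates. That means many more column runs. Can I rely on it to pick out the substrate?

It is a practical way to choose candidates, though transport still needs its own assay. Without it, you risk pursuing glycine or alanine for the wrong reason. At 10 to 50 mM, both stabilize mitochondrial carriers with unrelated substrates, and extra runs on your target would only make that shift more precise. Substrates can emerge from the comparison: choline stabilizes its own carrier but leaves the phosphate, ADP/ATP and dicarboxylate carriers unstabilized. I would stop short of promising that every substrate will separate so neatly, particularly with a different readout.

Prepare several such carriers with the same tag, buffer, detergent and lipid as yours. Save column time by testing only the hits and glycine, at 10 and 50 mM in triplicate. Fit each protein's apparent melting temperature, subtract its own no-compound value, and compare proteins at each concentration.

A shift the others match is no evidence of a substrate, even if some weak binding remains conceivable. Book the extra runs, and reconstitute for transport only with compounds whose effect is exclusive to your carrier or clearly greater there.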